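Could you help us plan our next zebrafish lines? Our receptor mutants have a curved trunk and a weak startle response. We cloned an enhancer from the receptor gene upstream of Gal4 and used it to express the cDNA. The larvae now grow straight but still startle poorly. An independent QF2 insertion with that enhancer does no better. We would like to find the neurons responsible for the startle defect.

Measure startle in larvae that have normal receptor genes and carry just the driver, with no effector. Do this for both lines at the copy number used for rescue, against nontransgenic siblings, and score trunk shape separately.

A cloned piece of the gene's own regulatory DNA can impair one trait by itself. Your larvae could therefore have receptor in all the right neurons and still respond badly. Moving to QF2 at a new site kept that piece. The evidence for this effect is thin and comes from flies, so let your controls decide.

If both lines startle weakly alone, the rescues cannot locate the requirement. Choose a driver from an unrelated gene, confirm that it is harmless, and verify overlap with your candidate neurons using an endogenous receptor reporter. With both original drivers bred out, repeat the rescue with the same cDNA line and knock down the receptor in those cells. Restored startle and a matching knockdown defect support action there.

If both lines are normal alone, investigate missing neurons, timing, dose, isoform and background.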